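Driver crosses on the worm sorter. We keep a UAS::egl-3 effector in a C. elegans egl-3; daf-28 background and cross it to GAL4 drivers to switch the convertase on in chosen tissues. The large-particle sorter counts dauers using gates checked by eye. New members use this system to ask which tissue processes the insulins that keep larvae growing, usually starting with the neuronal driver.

1. Cross in neuronal, intestinal and muscle drivers. Convertases can sometimes rescue from tissues that make no detectable substrate, possibly through secretion, so success with one driver cannot locate normal processing. Intestine may equal or beat neurons, while muscle, which normally lacks EGL-3, tests action at a distance.

2. Use non-transgenic siblings as negative controls, plus effector-only animals to detect leak. No tissue is guaranteed to be inactive.

3. Calculate rescue as (M − T)/(M − B), using the dauer frequencies of double mutants (M), driven animals (T) and daf-28 alone (B). Measure expression before ranking tissues, because drivers differ in strength.

4. Remove endogenous egl-3 from each native tissue in the daf-28 background, and confirm with single-copy rescue. This step matters most. A driver shows where supplied enzyme can work, whereas more dauers after removal show where it is normally needed.

5. Repeat the panel for each new phenotype. Evidence for distant rescue is thin, and labs differ for unknown reasons. Some phenotypes recover completely from particular neurons and fail to recover from intestine or other neurons.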